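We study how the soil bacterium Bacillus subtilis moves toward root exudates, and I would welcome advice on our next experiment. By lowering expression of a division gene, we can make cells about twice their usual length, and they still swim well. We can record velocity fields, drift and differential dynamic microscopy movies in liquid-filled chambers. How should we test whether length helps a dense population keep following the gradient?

Your most important control is whether elongation also makes the cells stick together. In E. coli, cephalexin elongation can strongly increase clumping through Antigen 43, and the remedy is to compare both lengths in a validated Δflu strain. That does not establish what genetic elongation does in Bacillus, which has different surface components, so you need your own check. Healthy solitary swimming and normalized curves can both conceal adhesion.

1. Hold short and long cells at the top density for your longest run, then assess clumping under the microscope or by settling. Distinguish aggregates from chains that failed to separate.
2. If neither clumps, proceed with this strain. Otherwise, identify the adhesive factor and remove it at both lengths. Establish that the normal-length mutant retains parental flow and chemotaxis, and that the long mutant swims normally and stays dispersed.
3. Prepare volume fractions spanning about 0.0005 to 0.1 in chambers of several heights. Count cells where you record, since migration redistributes them, and use dye to check the gradient.
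4. Convert the Fourier-transformed velocities into E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the recorded area. Locate the dense-suspension peak q*. Report π/q* as vortex size and the rise of E(q*) above its dilute level as collective amplitude.
5. Obtain swimming speed v₀ at each density. For long cells, read only the low-q plateau, because higher q gives speeds that are too low.
6. Compute drift/(motile fraction × v₀²) and divide by the same condition's dilute result. This separates crowding effects from any advantage that long cells have alone.
7. Graph that ratio against amplitude. If both lengths follow one curve, length probably acts through collective flow.

Dispersed, moderately elongated E. coli tend toward equal or weaker collective motion at matched volume fraction. Treat that only as a hypothesis for your species.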